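## Holes that look like marrow fat

Rat periosteal organoids implanted in Matrigel under the skin of nude mice form bone with marrow-like cavities. These grafts contain clear vacuoles that resemble adipocytes on H&E but stain negative for perilipin and Oil Red O. Scoring them by appearance risks reporting fatty marrow, and adipogenic potential, that the graft may not have.

The likely explanation is leftover Matrigel, although this is inferred from the negative stains and is not established. The vacuoles could instead hold lipid that the stains miss. Paraffin processing extracts lipid, and perilipin can be negative if the stain fails or if dead adipocytes have left oil cysts.

## Keep the lipid at harvest

Staining for both markers is a workable way to assess the vacuoles. Prepare for it before embedding, because extracted lipid cannot be recovered.

1. Reserve part of each fixed graft for frozen sections, and keep it away from ethanol, xylene and other lipid solvents.
2. Collect fatty marrow as a positive control, and process it exactly as you do the graft.
3. Choose a perilipin antibody that recognizes both donor and host species.
4. If you have only paraffin blocks, stain for perilipin alongside the control and skip Oil Red O. Positive rims identify adipocytes, but a negative result leaves oil cysts possible.

## Test the vacuoles for fat

Stain adjacent frozen sections of graft and control for perilipin and with Oil Red O. This shows whether the vacuoles hold fat, but cannot identify gel.

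- If both stains are positive, report adipocytes.
- If only lipid is present, consider oil cysts or fat necrosis.
- If both are negative and the control works, report non-adipocytic spaces. Call them gel only if you can show matrix inside them.
- If only perilipin is positive, or the control fails, review processing and repeat.

## When a hole can be called fat

The negative staining is known from this one graft system, with perilipin assessed at eight weeks. Whether it extends to other cells, other carriers, immunocompetent hosts, bone defects or other times is not established.

Typical fat cells in healthy, uninjured marrow that never received gel can still be read on routine H&E. In a Matrigel graft, count vacuoles as adipocytes when they have perilipin-positive rims, supported by lipid on frozen sections where available. Credit them to the implanted cells only with a donor marker, such as RT1a for rat cells in mice, because most cavity cells come from the host. If you have only H&E, write "clear vacuolar spaces of undetermined identity" and make no adipogenic claim.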